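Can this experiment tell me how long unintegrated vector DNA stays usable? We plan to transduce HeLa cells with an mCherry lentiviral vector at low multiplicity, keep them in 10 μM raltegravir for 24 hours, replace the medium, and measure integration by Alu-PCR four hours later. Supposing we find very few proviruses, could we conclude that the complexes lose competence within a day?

**Accepted answer:** You would be reading inactivity soon after a block as permanent damage. But a process can remain inhibited in cells after the surrounding drug is gone, and at one early time point, delayed and dead look alike. Any integration complexes still waiting would be scored as lost, making their lifetime seem too short.

I can only suspect this for raltegravir. It does happen one step earlier: after four hours of 10 μM nevirapine, vector cDNA in 293T cells rises slowly at best despite fresh medium, and modelled particle decay doesn't fully explain it. The cause remains unknown.

Before concluding anything, sample at washout, hourly and much later, alongside untreated and continuously treated cultures handled identically. Then vary washing and pulse length. Rescue by extra washes would suggest carryover, whereas a deficit deepening with longer pulses would support loss of competence.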